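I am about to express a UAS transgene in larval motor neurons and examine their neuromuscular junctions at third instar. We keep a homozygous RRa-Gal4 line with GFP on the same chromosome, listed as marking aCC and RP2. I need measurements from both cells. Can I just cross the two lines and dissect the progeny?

Treat that outcross as aCC-only. At third instar, a single driver-GFP chromosome usually shows aCC on muscle 1, while seeing RP2 on muscles 2, 9 and 10 takes two. First combine your transgene with the driver in one stock, then cross back to the homozygous driver line. Dissect transgene carriers with two driver copies, excluding balancers by larval markers, and give controls the same dosage. Experience differs between labs, so stain a few larvae of the final genotype for GFP and HRP and confirm RP2 labeling before scaling up.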